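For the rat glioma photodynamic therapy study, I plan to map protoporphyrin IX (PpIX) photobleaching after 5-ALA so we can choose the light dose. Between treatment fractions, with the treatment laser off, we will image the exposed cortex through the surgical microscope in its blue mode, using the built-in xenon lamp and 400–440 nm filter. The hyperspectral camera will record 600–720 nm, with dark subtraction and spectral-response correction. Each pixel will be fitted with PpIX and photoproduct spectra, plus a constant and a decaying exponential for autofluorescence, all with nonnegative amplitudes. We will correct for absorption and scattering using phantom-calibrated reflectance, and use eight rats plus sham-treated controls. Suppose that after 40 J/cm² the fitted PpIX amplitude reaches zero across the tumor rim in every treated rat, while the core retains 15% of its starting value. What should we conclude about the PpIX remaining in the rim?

A fit with nonnegative amplitudes returns zero whenever adding PpIX would worsen the match. That can happen because the PpIX has gone, but also because its signal is too weak to resolve or the background model is wrong. The rim probably starts with less PpIX than the core, so it could retain the same 15% and still disappear from your map.

Treatment light cannot contaminate the spectra because the laser is off. Dark subtraction and response correction cover the main camera effects, and your reflectance correction should handle much of the change in blood absorption. Sham rats should reveal bleaching caused by imaging itself. None of these, however, removes lamp light that reaches the detector.

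Xenon emits strongly throughout your recording band, and a filter adequate for visual surgery may pass enough far red light for its reflection to rival weak fluorescence. If that background rises toward 720 nm, neither your constant nor your decaying exponential can follow it. The fit may compensate by inflating the constant and the photoproduct term, overpredicting the signal near 635 nm and pushing PpIX to zero. The brighter core would be more likely to survive this bias. Agreement across eight rats would offer little reassurance, since all share the same optics and model. I cannot tell whether your filter leaks, but exact zeros everywhere are suspicious, because noise around a true zero should ordinarily give some small positive estimates.

I would conclude only that PpIX in the superficial rim is undetectable by this method, with the remaining amount unknown. Blue excitation also says little about deeper tumor. I am confident that the result would not establish complete bleaching, so I would not choose 40 J/cm² on that basis.

Before using the maps for dosing, image a nonfluorescent reflectance standard with identical settings, and block or model any red background you find. Then run a low concentration PpIX series in tissue-like phantoms through the corrected analysis, so you can report any remaining zeros as below a measured detection limit.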